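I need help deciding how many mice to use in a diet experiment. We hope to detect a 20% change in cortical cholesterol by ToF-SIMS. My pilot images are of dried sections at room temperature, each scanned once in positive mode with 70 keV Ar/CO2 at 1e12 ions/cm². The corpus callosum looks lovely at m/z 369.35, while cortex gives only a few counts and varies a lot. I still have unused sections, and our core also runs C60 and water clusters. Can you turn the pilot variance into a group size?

What stands out is the nearly empty cortex under Ar/CO2. Cortex contains plenty of cholesterol, so your variance may largely reflect poor detection. A group size based on it could waste animals.

Ar/CO2 is gentle, but counts also depend on the amount ejected and ionised. In your conditions, 40 keV C60 gives more m/z 369.35 even though it fragments more. Simply switching to C60 is risky, though, because labs disagree on whether it shows grey matter well. I would proceed as follows.

1. Redo the pilot starting with water clusters. They enhance ionisation, show grey-matter cholesterol clearly and seem less vulnerable to matrix effects, which matters for comparing abundance.

2. Obtain the cluster size by dividing beam energy by (target energy per mass × mean constituent mass). For 70,000 eV, 0.20 eV/u and 18 u, that is close to 20,000 molecules.

3. Run water, C60 and Ar/CO2 on unused tissue at the same dose. For each, average counts / (dose × area) from about five cortical areas and five callosal areas. Water leads on pure films, but may not beat C60 in your tissue, and the evidence is too sparse to predict the gap.

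4. Confirm that cholesterol appears across the whole section, and compare the callosum-to-cortex ratio with an independent assay. Prefer water unless another beam does at least as well on both checks.

5. Fix the beam, dose and polarity. If you move to m/z 385.35 in negative mode, use water at 0.35 eV/u, or about 11,000 molecules, since the other beams are weak in grey matter there.

6. Measure several animals with the final settings, taking one cortical mean per mouse. For 80% power at a two-sided 5% level, mice per group is approximately 16 × (CV / 0.20)², where CV is the between-mouse standard deviation divided by the mean. This assumes signal scales with concentration. Use an exact t-based calculation if the answer is small.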